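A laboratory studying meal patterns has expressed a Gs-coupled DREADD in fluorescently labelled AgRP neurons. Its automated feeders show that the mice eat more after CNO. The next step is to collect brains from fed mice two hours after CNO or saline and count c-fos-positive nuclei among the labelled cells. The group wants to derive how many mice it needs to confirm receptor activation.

The Gs coupling determines what can be counted. In AgRP neurons, it can raise phosphorylated CREB (pCREB) and feeding without detectably inducing c-fos.

Each mouse yields a percentage of labelled cells stained, with between-mouse standard deviation σ. A group difference Δ therefore has standard error σ√(2/n). For 80% power at two-sided α = 0.05, Δ must span 2.8 standard errors, giving n ≈ 16(σ/Δ)² + 1 per group after a small-sample correction.

With Δ near zero for c-fos, n becomes enormous. Count pCREB instead, estimating Δ and σ in a pilot. Evidence is limited, so pilot both stains.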